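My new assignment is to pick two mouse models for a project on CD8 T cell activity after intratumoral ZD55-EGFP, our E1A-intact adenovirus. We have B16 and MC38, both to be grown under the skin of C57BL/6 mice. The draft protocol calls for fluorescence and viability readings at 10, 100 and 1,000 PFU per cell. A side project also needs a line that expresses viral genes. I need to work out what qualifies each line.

The draft would lose B16 for the wrong reason. With ZD55, it gives almost no green signal or killing at the top dose, but it does make E1A and display more MHC I and CD80. Its injected subcutaneous tumors respond strongly, and CD8 T cells are required. I can list B16 now without another screen.

Why it stays dark is unsettled. Perhaps infection stops after the early genes, or perhaps few tumor cells take up virus and activity in host cells drives the response.

I cannot extend B16's record to MC38, so my main job is a small efficacy pilot. I will let MC38 tumors reach about 80 mm³ in immunocompetent mice and allocate the animals to virus or vehicle. Treated tumors get 7.5 × 10^8 PFU in 50 μL once daily for five days. I will compare growth at the injected site. Nude mice or uninjected distant tumors would make poor tests, since efficacy in B16 is much weaker in both. This uses animals, won't tell me which cells were entered, and hasn't been benchmarked against other ways to choose a line. Still, it measures response, which E1A and the surface markers have not been shown to predict.

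For the side project, if MC38 stays dark, I will blot for E1A one to two days after 1,000 PFU per cell. I need uninfected cells for background, cells washed and collected straight after adding virus for input material, and infected human A375 cells as a positive control. Failed controls mean a repeat. Newly made E1A keeps MC38 in consideration, without separating widespread stalled infection from entry into a few cells. A band in A375 alone means using another line for expression work, though it excludes neither slight entry nor a tumor response.

For the CD8 project, B16 is in, and MC38 joins it if its pilot tumors respond.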